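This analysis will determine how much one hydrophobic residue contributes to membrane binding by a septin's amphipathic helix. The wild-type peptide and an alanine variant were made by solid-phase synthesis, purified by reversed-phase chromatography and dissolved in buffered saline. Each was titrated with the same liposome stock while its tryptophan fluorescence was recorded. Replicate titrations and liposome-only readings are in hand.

We will compare the binding curves directly. Unequal starting lipid loads are a concern when membrane-binding proteins are purified from cells, because host lipid may stay attached to one construct more than another. These peptides were made chemically and first met lipid during the titration, so no test for carried-over lipid is needed. We will subtract the liposome-only readings, fit both peptides with the same binding model and report the ratio of apparent dissociation constants with its confidence interval. A reproducible difference will be attributed to the substitution.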